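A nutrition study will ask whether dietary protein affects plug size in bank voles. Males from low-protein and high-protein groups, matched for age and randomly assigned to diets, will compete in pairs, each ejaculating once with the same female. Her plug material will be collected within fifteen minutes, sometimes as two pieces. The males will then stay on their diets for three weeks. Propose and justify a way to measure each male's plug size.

Model answer: Pre-existing differences in male quality are handled by random assignment to diets.

The difficulty is that both treatments feed into one specimen, which would have to be divided afterwards. A natural seam offers a tempting dividing line, but materials that have coalesced can separate with some of each on the same side.

In this species, the piece nearest the cervix can contain both ejaculates, and the one behind it just a fraction of the second. Material made on one diet would thus be booked to the other. With a fixed mating order this could create a false diet effect, and with a balanced order it could blur a real one.

Distinct pieces should therefore not be equated with distinct males. Record them and their total, enter both individual masses as missing wherever mixing is suspected, and report these exclusions. Keep the males on their diets, rest them for a week or longer, and mate each singly with a fresh female. Compare the diets using the masses of those plugs.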